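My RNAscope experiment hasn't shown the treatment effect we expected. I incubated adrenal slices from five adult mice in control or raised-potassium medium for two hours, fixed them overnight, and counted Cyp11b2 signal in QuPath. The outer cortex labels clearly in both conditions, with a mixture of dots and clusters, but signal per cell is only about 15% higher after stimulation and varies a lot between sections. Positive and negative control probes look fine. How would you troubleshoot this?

I'd check the sex of the mice and the counting first. A modest potassium rise can roughly double Cyp11b2 within 90 minutes in female tissue, while male tissue may not respond, so a male or mixed group could explain your small effect. Clusters could also hide a real increase, because merged dots get undercounted.

Start with the images you have. Annotate the glomerulosa blind, as a fixed-depth band beneath the capsule, and use QuPath's estimated spot count, calibrated on isolated dots, with identical thresholds and unsaturated images. Exclude tangential sections and damaged slice faces, which add variability. Average at least three sections per condition per mouse, then compare the five pairs, split by sex.

If the effect stays small, run qPCR on paired slices from females at two, six and eight hours, and measure aldosterone in the medium. If you used males, run them alongside, since the sex difference may depend on strain and stimulus. Include Nr4a1 or Nr4a2 as early responders and 100 nM angiotensin II as a positive control. Early gene induction followed by Cyp11b2 means you just need longer. A clear Cyp11b2 rise at two hours in the sex you imaged points to RNAscope saturation, so dilute the fluorophore or shorten chromogenic amplification.

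If only angiotensin II works, check your final potassium concentrations, aiming for about 3 mM versus 8 to 10 mM, since standard DMEM already contains about 5.3 mM, enough to stimulate your controls. If nothing works, improve oxygenation and let slices recover for an hour first. Should you need the two-hour point, intronic probes or primers will show new transcription more directly.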